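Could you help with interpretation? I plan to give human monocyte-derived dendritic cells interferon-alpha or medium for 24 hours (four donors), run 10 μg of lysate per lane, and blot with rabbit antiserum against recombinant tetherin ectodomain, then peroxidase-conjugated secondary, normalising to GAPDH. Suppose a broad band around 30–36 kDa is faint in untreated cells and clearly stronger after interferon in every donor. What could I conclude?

Tetherin is an interferon-stimulated gene product whose roughly 20 kDa polypeptide carries two variably processed N-linked glycans. On a reducing gel it typically runs as a broad band at about 30–36 kDa, so the position, shape and induction you describe all fit.

A polyclonal antiserum can recognise other cellular proteins, so could the band be something else? A constant background protein would appear in both lanes from each donor. It might contribute to the faint untreated signal, but that would shrink the apparent fold change, and it could not create the increase. To mislead you, another protein would have to bind antibodies raised against the tetherin ectodomain, be induced by interferon, and run as a similarly diffuse band at the same size. That combination is unlikely enough that I would assign the band to tetherin.

Each donor provides their own untreated comparison, and normalising to GAPDH accounts for modest loading differences. A clear increase in all four therefore shows a reproducible response. Quantify the whole broad band on unsaturated exposures and show the paired values, treating the fold change as approximate because the baseline is faint.

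You could conclude that human monocyte-derived dendritic cells contain little tetherin at rest, and that 24 hours of interferon-alpha clearly increases their total tetherin protein.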